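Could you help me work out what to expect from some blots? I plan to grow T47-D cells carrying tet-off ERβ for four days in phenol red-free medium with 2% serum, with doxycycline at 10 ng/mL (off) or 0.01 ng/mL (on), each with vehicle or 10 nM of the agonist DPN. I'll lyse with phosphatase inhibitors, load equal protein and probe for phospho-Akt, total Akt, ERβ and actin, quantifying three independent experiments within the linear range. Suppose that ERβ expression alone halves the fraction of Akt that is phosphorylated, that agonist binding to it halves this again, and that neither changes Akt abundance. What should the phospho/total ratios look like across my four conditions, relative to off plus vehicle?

Let's set off plus vehicle to 1. With Akt abundance unchanged and the blots in their linear range, the normalised phospho/total ratio follows the phosphorylated fraction. Expression gives us one halving and agonist gives another. Now we can ask whether these cells meet the assumptions behind that arithmetic.

Tet-off was developed for cultured mammalian cells and relies on the antibiotic doing little besides operating the switch. Could a thousandfold doxycycline difference move Akt itself, or its regulators HER2, HER3 and PTEN? The absolute dose is what matters, and 10 ng/mL is only about 20 nM. Mitochondrial and signalling effects generally appear at roughly tens to hundreds of times that level. We have no reason to expect anything approaching a twofold change in T47-D.

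A vehicle comparison also relies on the receptor being mostly empty. We have removed phenol red, and even unstripped fetal serum at 2% should contribute only roughly a few picomolar estradiol or less. That is well below a binding constant of a few hundred picomolar, leaving plenty of receptor for DPN to occupy.

Finally, a selective agonist is easiest to interpret in cells with only one receptor subtype, whereas T47-D has its own ERα. DPN prefers ERβ by roughly seventyfold, however, and 10 nM is a reasonably selective dose. Slight ERα activation is possible, but it is unlikely to rival the supposed halvings, and our off plus DPN lane would show it.

So we expect about 1 for off plus vehicle, 1 for off plus DPN, 0.5 for on plus vehicle and 0.25 for on plus DPN. Total Akt and actin should be level across all four, with ERβ clearly induced in the two low-doxycycline conditions.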